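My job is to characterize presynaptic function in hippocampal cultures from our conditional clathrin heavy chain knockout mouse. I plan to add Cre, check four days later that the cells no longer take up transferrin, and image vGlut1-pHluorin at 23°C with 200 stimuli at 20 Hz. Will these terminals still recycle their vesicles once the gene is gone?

Day four is early, with about a quarter of somatic clathrin left. That largely blocks transferrin uptake yet leaves retrieval almost intact, whereas roughly 90% loss cripples both. My transferrin check therefore couldn't justify calling retrieval clathrin-independent. Labs get differing results here, so I need my own curves. I'll sample daily through about day six and plot uptake and peak-normalized retrieval against clathrin measured in somata and boutons. If retrieval survives, I'll report just the loss it tolerates. If it fails near 90% and wild-type heavy chain rescues it, I'll characterize the knockout there.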